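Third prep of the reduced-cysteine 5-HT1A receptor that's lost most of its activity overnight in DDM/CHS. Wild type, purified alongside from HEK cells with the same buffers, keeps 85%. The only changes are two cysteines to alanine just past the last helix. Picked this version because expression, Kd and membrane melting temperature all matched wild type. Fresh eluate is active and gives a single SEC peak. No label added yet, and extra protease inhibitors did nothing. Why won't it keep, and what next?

You have most likely removed the palmitoylation sites, Cys417 and Cys420 in human 5-HT1A. Their palmitates are thought to anchor helix 8, and losing them could matter little in a bilayer but a lot in detergent, which your membrane melt would miss. Less likely, the alanines themselves disturb local packing.

Restore both cysteines, and make the single revertants alongside. Compare them with wild type and the double mutant by purifying each from a small pellet into your final DDM/CHS buffer and measuring binding at 0, 4 and 24 hours. Choose by the fraction of binding retained, even if the membrane melts disagree, because the order can change after purification. To confirm acylation, run intact mass on deglycosylated wild type, looking for 238 Da steps that neutral hydroxylamine removes, then locate the sites by MS/MS. If it is unacylated, suspect packing and try leucine or valine, though palmitate can also be lost during sample preparation.

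Palmitoylated cysteines won't react with your label, so you may never have needed to remove them. Occupancy can be incomplete, so check background on the restored construct without your labelling site. Work near pH 7 and avoid DTT and mercaptoethanol, which cleave thioesters. If reduction is needed, use about 0.1 mM TCEP briefly.

If you must keep the double mutant, purify in LMNG/CHS, finishing at 0.01%/0.001%, with 10% glycerol and, if the experiment allows, 1 to 10 µM WAY-100635. Failing that, label on the resin and reconstitute into nanodiscs the same day, while it is still active.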